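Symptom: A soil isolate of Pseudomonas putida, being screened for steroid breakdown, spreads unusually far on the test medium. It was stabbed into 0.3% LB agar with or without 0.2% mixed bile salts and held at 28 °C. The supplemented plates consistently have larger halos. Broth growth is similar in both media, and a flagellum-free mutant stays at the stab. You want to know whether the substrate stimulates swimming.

The usual approach is to compare diameters at equal agar content, but this assumes equally firm gels. As little as 0.1% bile salts can weaken 0.3% agar, which could let unchanged swimmers travel farther. Your mutant may stay put in either gel, and growth curves say nothing about firmness. Evidence for softening is qualitative and limited to one preparation, so test yours.

**Check:** At 28 °C, compare how far identical beads sink into uninoculated plates in a fixed time. If the depths agree, leave the recipe alone.

**Fix:** Otherwise, pour bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre. Choose the match to the control by bead depth, never by halo size. Assay neighbouring concentrations in both media, since pores may still differ.

**Confirm:** Wash bile-grown and untreated cells, stab them immediately into bile-free plates, and read early. This equalises the gel but can miss a response that fades. Rely most on speed and motile fraction filmed in broth with and without bile.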